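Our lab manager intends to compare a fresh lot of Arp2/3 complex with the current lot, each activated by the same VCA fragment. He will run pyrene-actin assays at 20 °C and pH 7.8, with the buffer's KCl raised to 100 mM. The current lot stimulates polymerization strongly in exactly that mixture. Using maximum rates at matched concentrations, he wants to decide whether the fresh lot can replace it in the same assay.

Pyrene traces arise because labelled actin becomes brighter on entering a filament. An active nucleator supplies more growing ends, so the curve steepens relative to actin alone, by an amount that depends on both the protein and the buffer.

Sometimes the buffer hides a real ability. Activated talin and vinculin mutants cease to nucleate when salt alone is increased in a cool, pH 7.8 assay, despite strongly stimulating assembly in 100 mM KCl at 37 °C and pH 7.0. When activity disappears like that, it deserves a warm, neutral retest at the same salt, alongside a low-salt control.

Nothing has disappeared in this case. The current Arp2/3 lot works in the very mixture he will use, so it supplies a valid positive control. If the fresh lot performs poorly beside it, that points to a difference between the lots.

He should go ahead as planned, running both lots and an actin-only baseline in one session, and accept the fresh lot if its rates match those of the current one within the assay's usual scatter.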